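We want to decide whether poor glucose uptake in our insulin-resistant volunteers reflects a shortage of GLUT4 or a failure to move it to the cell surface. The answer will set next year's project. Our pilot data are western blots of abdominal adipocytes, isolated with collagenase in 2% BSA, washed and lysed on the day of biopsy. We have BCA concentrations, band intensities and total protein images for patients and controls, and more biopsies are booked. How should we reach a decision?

The decision requires GLUT4 per unit of cellular protein, so begin with what enters a lane.

Floating cells bring some medium with them. A 2% BSA solution contains 20 µg/µL, so retaining the equivalent of 5 µL adds 100 µg to cells with little protein of their own. Even repeated washing leaves some behind.

Let C be cellular protein and A be albumin. BCA reports C + A, and the albumin fraction is f = A/(C + A). A nominal load L therefore delivers L × (1 − f) of cellular protein.

GLUT4 signal follows that reduced load, whereas the stain counts all of L. Dividing one by the other gives:

Measured expression = true expression × (1 − f).

If f were one half, normal expression would appear halved. Unequal carryover could thus create or conceal a shortage. Antibody binding to albumin at 60–65 kDa adds a second error, close to GLUT4 at 54 kDa, which no change of reference removes. Both errors disappear when A is zero, which leads to this procedure.

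1. Shake minced fat in BSA-free, glucose-containing physiological buffer at pH 7.4 with 0.05% collagenase I for 45–60 minutes at 37°C.
2. Filter through 250 µm nylon, and wash three times in DPBS with 5 mM glucose and 50 µg/mL gentamicin.
3. Mix two volumes of cells with one of 1% SDS containing protease inhibitors. Spin for 10 minutes at 14,000 × g and recover the aqueous layer.
4. Load about 10 µg, image total protein straight after transfer, and normalize GLUT4 to it. Verify proportionality over 2.5–20 µg.
5. Process one biopsy with and without BSA, comparing yield and albumin signal, since support for unchanged yield is slight.

Base the decision on the new blots. Reduced GLUT4 supports a shortage, while preserved GLUT4 makes trafficking worth testing. Validate albumin-free isolation separately before those functional experiments.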